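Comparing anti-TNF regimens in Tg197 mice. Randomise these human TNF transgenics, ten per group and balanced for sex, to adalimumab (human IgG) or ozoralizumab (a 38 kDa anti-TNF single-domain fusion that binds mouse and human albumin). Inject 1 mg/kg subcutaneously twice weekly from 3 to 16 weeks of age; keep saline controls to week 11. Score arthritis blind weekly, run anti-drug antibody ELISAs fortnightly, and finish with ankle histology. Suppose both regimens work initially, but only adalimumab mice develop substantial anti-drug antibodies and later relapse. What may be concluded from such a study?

From the injection site, both drugs reach the circulation and are protected by FcRn recycling, adalimumab directly and ozoralizumab through mouse albumin, which also limits renal filtration. Their exposures will differ: equal mass supplies roughly four times as many ozoralizumab molecules, while its half-life is probably shorter. However, twice-weekly dosing and initial efficacy indicate that both reach useful levels. A fixed clearance difference poorly explains delayed relapse accompanied by antibodies, although growing disease burden could expose a marginal dose.

Some drug then enters immune complexes, which can neutralise it and speed its removal. In the ELISA, residual drug could also mask antibodies against ozoralizumab. Weak responses might be missed, but a strongly neutralising one is unlikely while arthritis remains controlled.

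The study would therefore support the conclusion that, at these regimens in Tg197 mice, ozoralizumab gives more durable control with less detectable immunogenicity, and that adalimumab most likely fails through anti-drug antibodies. Falling trough concentrations as titres rise, before relapse, would strengthen that link. Saline comparisons end at week 11, but the direct comparison holds to week 16. Neither greater potency per molecule nor lower immunogenicity in patients follows, since human IgG is foreign to mice.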